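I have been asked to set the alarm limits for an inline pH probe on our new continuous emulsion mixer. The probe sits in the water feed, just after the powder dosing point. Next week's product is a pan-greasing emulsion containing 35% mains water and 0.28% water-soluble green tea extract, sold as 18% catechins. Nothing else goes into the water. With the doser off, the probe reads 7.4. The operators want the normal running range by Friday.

Above all, I need to measure our actual powder in our feed water before choosing limits. The dose is 2.8 g/kg, and dividing by 0.35 gives about 8 g/L, so I will dissolve 0.80 g in 100 mL.

Going by catechins alone, with their pKa near 8, I would centre the range between 6 and 7. That leaves 82% of the powder unaccounted for. The supplier may have acidified it to keep the catechins stable, and our water has little buffering. A perfectly good feed could run just above pH 4 and trip the alarm all day. I will treat that as my working guess, although it rests on a single product, and check the specification for acidulants.

Our mains supply varies, so I will also prepare 8 g/L in distilled water. If it reads below 4.5, I will titrate up to that point. Whenever this base demand exceeds the mains alkalinity, both in milliequivalents per litre, the probe should read below 4.5. At start-up I will confirm the range with the doser on and off.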